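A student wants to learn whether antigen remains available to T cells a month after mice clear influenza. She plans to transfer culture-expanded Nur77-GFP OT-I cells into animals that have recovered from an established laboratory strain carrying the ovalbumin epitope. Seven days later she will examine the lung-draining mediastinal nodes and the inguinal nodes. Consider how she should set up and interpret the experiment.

Question 1. What should her main measurement be?

She should label the donors with a division dye and count the fully diluted fraction. In one form of chronic mouse toxoplasmosis, expanded CD8 donors show similar GFP at day seven with or without antigen, while full dilution differs four- to sixfold. That does not establish the same behaviour after influenza, but it is reason to test GFP before trusting it.

Question 2. What is her negative control?

She needs the same node type from time-matched mice recovered from the parental virus without the epitope. A distant node may contain divided cells too. In the Toxoplasma case, inguinal nodes show about as much dilution as brain-draining nodes.

Question 3. How does she test GFP, and what if the signals disagree?

She reads both in a few mice from each infection on day seven, alongside donors stimulated with peptide in culture to confirm that the reporter responds. If GFP separates the infections, she can use it then. If GFP is equal but dilution clearly exceeds the parental control, she sets GFP aside and concludes that antigen was still recognised somewhere in the host.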